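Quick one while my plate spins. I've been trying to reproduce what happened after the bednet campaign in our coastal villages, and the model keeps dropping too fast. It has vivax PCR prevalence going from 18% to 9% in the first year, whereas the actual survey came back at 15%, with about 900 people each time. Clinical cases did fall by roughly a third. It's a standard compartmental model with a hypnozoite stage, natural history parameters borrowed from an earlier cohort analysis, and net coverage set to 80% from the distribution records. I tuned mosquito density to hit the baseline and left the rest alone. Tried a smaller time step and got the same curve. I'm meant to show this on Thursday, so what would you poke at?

My first bet is that the modelled nets are working much better than the real ones. Distribution records overstate use, and many coastal vectors bite outdoors or before bedtime. If 80% received a net, 70% of those use it and 60% of bites occur in bed, nets cover only about a third of exposure. Put in local figures for use and biting time, and check the assumed mosquito killing, because transmission is very sensitive to it.

Next, the borrowed parameters may drain the reservoir too quickly. Cohort analyses using one genetic marker can split a long infection into short ones joined by relapses, so treat such a duration as a probable lower bound and try less frequent relapses as you lengthen it. Durations from treated or microscopy-detected infections are also usually too short for PCR carriage. Tuning mosquito density hides this at baseline by supplying extra infections. Try blood-stage durations of 60, 120 and 180 days, and hypnozoite carriage of six to eighteen months, retuning the baseline each time.

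Third, if everyone in the model is bitten equally, transmission is too easy to knock down. Try giving 20% of people 50 to 80% of the bites.

The quickest way to separate these is to look at the modelled fall in clinical cases. If it is well over a third, weaken the nets until it matches. If prevalence then lands near 15%, the net effect is enough to explain the gap, and if it still drops too far, work on the durations. Also run the model without nets to confirm that it holds at 18%, and check that both surveys used the same season and assay.

Don't chase 15% exactly, since its interval is roughly 13 to 17% before village clustering, though 9% is well outside that. For Thursday, show the surveys with error bars against three curves: the original, realistic nets, and realistic nets with longer carriage. If several combinations fit, present the range and say that two surveys can't separate them.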